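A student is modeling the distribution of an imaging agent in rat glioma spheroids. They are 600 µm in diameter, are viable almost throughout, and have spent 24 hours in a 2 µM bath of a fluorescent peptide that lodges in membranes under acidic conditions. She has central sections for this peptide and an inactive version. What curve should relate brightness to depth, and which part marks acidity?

For pHLIP variant 3, an acid-inserting peptide, assume that inserted molecules remain bound. At depth d and time t, signal is then roughly

P(d) = A(d) + k(d)C(d)t,

where A is adsorption, k the acid-dependent insertion rate, and C the time-averaged free concentration. Considering C alone predicts inward fading. But k rises inward, and a day's accumulation can outweigh limited supply. Hence adsorption gives a moderate rim, both terms are small around 50-100 µm, and retention makes the core far brighter. Assign acidity where P rises beyond that trough while the inactive control stays low. Verify this shape in glioma, since support comes from one colorectal line.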